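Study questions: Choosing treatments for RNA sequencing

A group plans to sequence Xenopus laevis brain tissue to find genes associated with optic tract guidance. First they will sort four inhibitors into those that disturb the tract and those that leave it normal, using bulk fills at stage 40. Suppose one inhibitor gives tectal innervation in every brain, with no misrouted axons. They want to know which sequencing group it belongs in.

Calling this inhibitor harmless now could put a guidance defect into the normal group and obscure the expression differences being sought.

**1. How could a defective tract pass both scores?**

Disrupted signaling can leave many axons at the mid-diencephalic turn while the remainder reach the tectum by the correct route. The tract loses roughly half its width past the turn, yet arrival is positive and nothing strays.

**2. What should the group measure before sorting?**

They should rescore all well-filled brains blind, using lateral images and landmarks fixed on controls. Alongside the usual scores, they should divide the greatest width beyond the turn by the perpendicular width at the turn. Solvent controls should give about one. Both widths and bundling need inspection, since spreading at either site changes the ratio.

**3. Where does the inhibitor belong if its ratio is lower, with a thinner onward tract and axons ending at the turn?**

That pattern points to stalling, although a later stage is needed to check for catch-up. Either way, the stage 40 tract is abnormal, so assign the inhibitor to the disturbed group.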